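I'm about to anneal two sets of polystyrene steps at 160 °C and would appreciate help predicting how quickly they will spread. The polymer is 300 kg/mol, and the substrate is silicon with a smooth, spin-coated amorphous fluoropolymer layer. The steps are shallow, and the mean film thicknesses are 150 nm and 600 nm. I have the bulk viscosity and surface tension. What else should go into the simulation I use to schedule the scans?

Most people would first set the slip length b to zero or a few tens of nanometres, reasoning that gentle flow suppresses slip. Tens of nanometres fits only short chains. Above roughly 100 kg/mol on your coating, b plateaus near 300–350 nm, on the scale of monomer size times monomers between entanglements. Use b ≈ 340 nm and replace h³ in the flux with h³ + 3bh². The speed-up is approximately 1 + 3b/h₀ at mean thickness h₀, so schedule scans about eight times sooner at 150 nm and nearly three times sooner at 600 nm.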